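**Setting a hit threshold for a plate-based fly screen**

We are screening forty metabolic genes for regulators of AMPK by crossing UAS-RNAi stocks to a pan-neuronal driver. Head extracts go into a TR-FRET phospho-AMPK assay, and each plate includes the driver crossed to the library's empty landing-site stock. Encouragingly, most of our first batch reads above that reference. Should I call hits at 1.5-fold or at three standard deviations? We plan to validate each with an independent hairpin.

**Accepted answer**

Either cutoff could pass much of your library, because your reference flies express no hairpin. Heads can contain around two to three times the usual phospho-AMPK when neurons express one, even if it matches no fly gene. Having most lines read high fits that explanation. Your validation could then pass the same false hits, since an independent hairpin changes the sequence but still induces RNAi.

Rebuild the baseline as follows.

1. **Make a driven non-targeting hairpin your reference.** Choose a luciferase or GFP line from the same collection, with matching vector, hairpin type, background and insertion site. This matters far more than the choice of cutoff.
2. Pick two or three additional hairpins against genes you have no reason to link to AMPK, and drive those too. Replicate wells of one stock cannot show variation between stocks.
3. Carry driver-only and undriven flies along. Rear the controls with each batch and put them on every plate, using independent head pools. Read total AMPK and a measure of input alongside the phospho signal.
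4. Calculate normalized non-targeting signal over driver-only signal to see how far hairpin expression shifts your assay.
5. Score each candidate as its signal over the non-targeting signal. Test that comparison, report a confidence interval, and account for testing forty genes.
6. Advance lines that lie clearly above the spread of the driven controls. Label those within it unresolved, as a modest real effect could be hidden there.
7. Validate with mutants, tissue-specific CRISPR, or an RNAi-resistant transgene with the hairpin still driven and equal UAS copy numbers.

Rerun the first batch with these controls instead of dividing the old values by two. Support for the artifact comes from one driver and a blot readout, and its cause is unproven, so your plates need their own estimate.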